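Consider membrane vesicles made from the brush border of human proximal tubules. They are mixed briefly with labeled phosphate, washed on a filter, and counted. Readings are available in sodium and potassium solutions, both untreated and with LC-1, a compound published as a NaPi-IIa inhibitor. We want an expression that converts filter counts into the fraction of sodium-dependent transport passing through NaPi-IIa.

During the linear phase, parallel routes contribute additively to the counts. Subtracting the matching potassium reading removes sodium-independent signal, leaving

V = A + B + R,

where A is NaPi-IIa, B is NaPi-IIb plus NaPi-IIc, and R is transport outside this SLC34 family.

An inhibitor removes every term it acts on, whatever its advertised target. LC-1 acts on all three family members, so at full block it leaves P = R. Hence (V − P)/V equals (A + B)/V, exceeding the desired fraction by B/V. In human material, that excess is roughly 0.2–0.4, or 20–40 percentage points.

Three unknowns require a third measurement. Treating a parallel aliquot with the NaPi-IIa-selective compound BAY-767 leaves S = B + R. Solving gives

A/V = (V − S)/V,

B/V = (S − P)/V,

R/V = P/V.

These equations assume complete inhibition and no action of BAY-767 on B. Surviving NaPi-IIa would be counted in B, and anything LC-1 failed to block would be counted in R. Check that titrations reach a plateau before solubility ends at 100 µM. Nothing here resolves B into its two members.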